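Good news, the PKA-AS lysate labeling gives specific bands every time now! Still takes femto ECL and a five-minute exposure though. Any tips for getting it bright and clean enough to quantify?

I'd first increase the labeling. Try 0.1, 0.25 and 0.5 mM analog with 10 mM magnesium, adding 1 to 3 mM GTP to suppress background and about 10 µM cAMP if regulatory subunits are present. Sample at 5, 15 and 30 minutes, and choose a time when signal is still rising.

Next, stop with EDTA and alkylate with fresh 2.5 mM PNBM for an hour or two. Keep DTT low, since it consumes PNBM. Load 30 to 40 µg and incubate with primary overnight at 4 °C, starting around 1:5,000.

Quantify on a digital imager against total protein, with a dilution series to confirm linearity and a wild-type lane for background. If a particular substrate stays faint, immunoprecipitate it first.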